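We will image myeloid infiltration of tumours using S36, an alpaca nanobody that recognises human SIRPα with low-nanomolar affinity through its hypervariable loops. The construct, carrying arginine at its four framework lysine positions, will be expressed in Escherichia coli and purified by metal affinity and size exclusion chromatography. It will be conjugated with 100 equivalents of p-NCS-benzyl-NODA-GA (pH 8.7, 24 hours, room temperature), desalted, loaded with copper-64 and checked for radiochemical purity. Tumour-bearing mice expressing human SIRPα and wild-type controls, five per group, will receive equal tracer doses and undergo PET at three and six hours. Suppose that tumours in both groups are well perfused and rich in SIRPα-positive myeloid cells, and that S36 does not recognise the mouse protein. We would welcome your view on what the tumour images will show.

Tumours in the human SIRPα mice should be clearly brighter than those in wild-type controls at both three and six hours. Control tumours should show only low background activity.

The point that deserves a second look is the conjugation. Isothiocyanates react with primary amines, and replacing the four framework lysines removes the usual attachment sites. However, the N-terminal amine remains. With a pKa of roughly 8, it is largely unprotonated at pH 8.7, and 100 equivalents of reagent over 24 hours should modify it adequately. The expected product carries about one chelator per labelled nanobody, which is ample for PET. The substitutions preserve charge and leave the binding loops unchanged, and a small N-terminal chelator is usually tolerated. Poor copper incorporation would also be apparent in the radiochemical check before injection.

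Once injected, the nanobody should enter these well-perfused tumours quickly, and low-nanomolar binding to abundant SIRPα should retain it while unbound tracer clears through the kidneys. Wild-type tumours contain similar myeloid cells but offer S36 no target, so tracer will wash out. Because both groups share delivery and passive retention, the difference between them can be attributed to human SIRPα binding.

Expect intense kidney and bladder activity in both groups, and additional uptake in myeloid-rich organs such as the spleen in the humanised mice. Tumour contrast should be evident by three hours and persist or improve at six.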